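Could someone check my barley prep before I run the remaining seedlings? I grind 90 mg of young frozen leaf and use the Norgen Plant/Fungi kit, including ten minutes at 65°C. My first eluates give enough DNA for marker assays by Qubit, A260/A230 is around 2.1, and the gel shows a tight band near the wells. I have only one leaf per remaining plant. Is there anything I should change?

**Best answer:** Carry on as you are, including the heated incubation.

That step deserves questioning when this CTAB kit is used on young leaves of eudicot crops, such as tomato or squash. Those tend to give more DNA after lysis at room temperature. One unproven explanation is that warming brings out mucilage and other polysaccharides, which get in the way of column binding.

Barley is a grass, and for grasses 65°C remains the starting point. Leaving out the heat could cost you DNA. Evidence across grasses is thin, but your own checks also give no reason to experiment on irreplaceable leaves.

Give each powder 500 µL Lysis Buffer L and 1 µL RNase A, vortex for 20 seconds, and heat for your usual ten minutes. Mix in 100 µL Binding Buffer I, chill on ice for five minutes, spin through the filter column for two minutes at 20,000 × g, and complete the kit procedure. Keep measuring every eluate by Qubit before setting up the marker assays.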